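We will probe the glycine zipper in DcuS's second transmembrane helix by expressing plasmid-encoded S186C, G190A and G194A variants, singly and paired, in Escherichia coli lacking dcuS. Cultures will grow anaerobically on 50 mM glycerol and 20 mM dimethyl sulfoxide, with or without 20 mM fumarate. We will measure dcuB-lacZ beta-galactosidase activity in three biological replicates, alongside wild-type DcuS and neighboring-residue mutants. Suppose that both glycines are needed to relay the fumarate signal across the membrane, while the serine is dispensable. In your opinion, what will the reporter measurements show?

Let's ask what this kind of substitution scan relies on. Alanine scanning usually removes a side chain while leaving the fold intact. Here we add a methyl group to glycine inside a membrane helix, and some small-residue interfaces tolerate that. However, if these positions specifically need glycine for close packing, as we are supposing, the added methyl on each subunit sits exactly where it should interfere. Tolerance could leave some residual response in a single mutant, but is unlikely to make it look normal.

The method also assumes that the mutant protein reaches the membrane and stays there. Could we simply have too little DcuS? Alanine favours helix formation and membrane insertion at least as well as glycine, and serine to cysteine is similarly mild. With plasmid expression, we would probably need a substantial fall in abundance to abolish induction. That is unlikely here, although a membrane-fraction western blot is needed to establish the distinction, since neighbouring mutants cannot vouch for these particular proteins.

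Finally, a reporter assay needs cells that grow and can express the promoter even when the sensor fails. Ours should, because glycerol with dimethyl sulfoxide supports anaerobic respiration without fumarate. Anaerobiosis supplies the FNR activation that dcuB needs, and there is no glucose or nitrate to repress it.

We should therefore see low activity without fumarate and strong induction with it for wild-type DcuS and S186C. G190A and G194A should each show greatly reduced induction, most likely staying near the uninduced level. The double glycine mutant should be at least as impaired, and pairing S186C with either glycine substitution should resemble that glycine mutant alone. Neighbouring mutants facing away from the interface should mostly remain inducible. With comparable membrane protein levels, that pattern would support a specific signalling role for both glycines.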